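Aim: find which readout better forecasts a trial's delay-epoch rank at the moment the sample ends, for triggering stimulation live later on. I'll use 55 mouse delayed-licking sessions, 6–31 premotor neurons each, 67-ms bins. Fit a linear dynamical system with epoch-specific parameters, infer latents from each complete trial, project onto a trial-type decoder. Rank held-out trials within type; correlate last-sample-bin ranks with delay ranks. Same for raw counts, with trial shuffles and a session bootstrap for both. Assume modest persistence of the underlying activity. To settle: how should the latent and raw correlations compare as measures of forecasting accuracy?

Inferring latents from a complete trial is smoothing: a forward pass accumulates past observations, then a backward pass revises each state using later ones. My latent estimate at the last sample bin will therefore contain delay spikes, the very activity it is supposed to forecast. Raw counts in that bin contain no such information.

Could the leak be negligible? Only if later spikes added little to the estimate. With 6–31 neurons and 67-ms bins, each observation is noisy, so the smoother will lean substantially on neighbouring bins, and the next ones are in the delay. Modest persistence limits the reach, making the leak worst for early delay ranks, but even chance fluctuations there will be written back into the sample estimate. Shuffling trials destroys real and leaked correlation alike, and the bootstrap only puts an interval around the biased value.

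The latent correlation will very likely exceed the raw one, but it will overstate forecasting accuracy, and the gap cannot tell me which readout will work better live.

Instead, I'll fit the model and decoder on training trials and run a forward-only Kalman filter on held-out trials, stopping at sample end. Both readouts will predict the same target, ranks from raw delay counts. I'll also include a causal running average of raw counts. Filtering may still win by reducing noise, and that comparison will decide the stimulation trigger.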